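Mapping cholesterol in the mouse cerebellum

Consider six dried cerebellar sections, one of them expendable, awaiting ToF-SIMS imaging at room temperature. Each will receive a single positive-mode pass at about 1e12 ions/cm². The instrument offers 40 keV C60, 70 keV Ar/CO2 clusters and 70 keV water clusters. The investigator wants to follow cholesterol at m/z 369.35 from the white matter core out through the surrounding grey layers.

Begin with water clusters, which reveal cholesterol in both grey and white matter. Ar/CO2 seems attractive because it breaks fewer molecules than C60, but counts also depend on ejection and ionisation. Under these conditions C60 gives more signal than Ar/CO2, which can leave the grey layers almost empty. C60 can miss them too, and laboratories' experience of it differs. Confirm the choice on the expendable section at matched dose, comparing counts / (dose × area) in each tissue type. Do not carry the ranking over to other polarities or samples.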